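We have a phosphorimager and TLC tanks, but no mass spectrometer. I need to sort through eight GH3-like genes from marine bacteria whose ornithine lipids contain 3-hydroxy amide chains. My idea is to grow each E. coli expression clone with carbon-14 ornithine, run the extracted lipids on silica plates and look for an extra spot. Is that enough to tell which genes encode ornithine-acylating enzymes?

TLC will do, but put the label into lysate reactions. These enzymes can be active yet form no detectable lipid in growing E. coli, and changing the detector does not remove that risk.

Give every clone, and an empty-vector control, one lane for palmitate and another for the expected hydroxy acid. The plain acid may produce a strong spot where the apparently natural substrate barely registers.

Dry down 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM acid, then sonicate in Tris for 20 minutes. Assemble 200 µL reactions containing this mixture, 100 µL lysate at about 1.5 mg/mL protein, 35 µM labelled ornithine, 5–10 mM ATP, 10 mM MgCl₂ and 50 mM Tris at pH 8. Allow 30–60 minutes at 30°C, quench with 500 µL methanol and 250 µL chloroform, complete the Bligh–Dyer extraction and spot the organic phase.

A convincing spot requires the gene and fades sharply without ATP, magnesium or fatty acid. Experience here is limited to one enzyme, so try additional chain lengths on negative clones.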